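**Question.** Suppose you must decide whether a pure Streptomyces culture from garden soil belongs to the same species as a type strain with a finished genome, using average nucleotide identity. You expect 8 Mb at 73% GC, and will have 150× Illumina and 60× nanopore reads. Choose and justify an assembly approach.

**Model answer.** Sequencing may recover this genome unevenly, and whatever a method misses can be mistaken for missing DNA. A PCR copy-number assay similarly undercounts when one gene copy cannot bind a primer. At extreme GC, short-read-first hybrids can omit clusters, probably through library bias. Laboratories differ on this, so claims of absence need checking against a polished long-read assembly.

This question involves no such claim. Average nucleotide identity is calculated only over sequence that aligns between the genomes, and omitted regions are not scored as mismatches. Even losing a tenth would leave millions of bases to compare. I would therefore make a standard Unicycler hybrid, calculate identity, and apply the conventional species boundary of about 95–96%.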